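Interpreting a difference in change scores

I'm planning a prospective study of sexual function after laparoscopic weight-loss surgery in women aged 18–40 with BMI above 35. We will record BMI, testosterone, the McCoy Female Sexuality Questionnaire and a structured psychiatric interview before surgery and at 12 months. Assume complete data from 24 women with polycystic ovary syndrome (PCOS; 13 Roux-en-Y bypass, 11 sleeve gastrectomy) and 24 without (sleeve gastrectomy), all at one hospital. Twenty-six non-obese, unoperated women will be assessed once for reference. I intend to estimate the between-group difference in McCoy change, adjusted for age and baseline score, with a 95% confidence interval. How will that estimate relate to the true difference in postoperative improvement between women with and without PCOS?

All 13 bypass operations fall in the PCOS group, so procedure is partly confounded with diagnosis. The resulting bias would be 13/24, or about half, of any difference between bypass and sleeve in their effect on McCoy change. At 12 months both operations produce large, broadly similar losses, roughly 25–35% of body weight, with bypass usually a few points ahead. That gap is unlikely to alter sexual function much. Even a procedure effect of 0.2 standard deviations would shift your estimate by only about 0.1, whereas 24 women per group gives a 95% interval of roughly ±0.6 residual standard deviations.

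Your estimate should therefore be a reasonable but imprecise measure of the true difference in improvement between women of the same age and baseline score, with sampling error dominating. It can reveal a large difference, but an interval spanning zero will not establish equal benefit. Report the sleeve-only comparison, 11 against 24, as a sensitivity analysis. The unoperated women provide context for the scores and do not enter this estimate.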